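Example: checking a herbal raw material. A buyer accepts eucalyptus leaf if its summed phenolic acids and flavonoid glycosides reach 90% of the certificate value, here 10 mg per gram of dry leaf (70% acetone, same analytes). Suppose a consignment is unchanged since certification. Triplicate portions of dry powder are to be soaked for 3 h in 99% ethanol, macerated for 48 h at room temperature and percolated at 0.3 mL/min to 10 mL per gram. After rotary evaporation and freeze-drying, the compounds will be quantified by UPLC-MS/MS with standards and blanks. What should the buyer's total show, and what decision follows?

Let's start with one gram of leaf, holding the 10 mg that 70% acetone can extract. We need 9 mg to reach the instrument, so we can afford to lose only a tenth.

First the compounds must leave the powder. Phenolic acids and flavonoid glycosides are polar and sit within dried, collapsed cells. The water in 70% acetone swells that tissue and helps release them. With dry powder and 99% ethanol, we have almost no water, so swelling is poor and the more polar compounds are extracted less completely. Two days of soaking helps diffusion, and percolation supplies fresh solvent, but 10 mL per gram is unlikely to make up the difference. As a rough estimate, we could leave tens of per cent behind in the spent leaf, well beyond our allowance.

Next we evaporate and freeze-dry. These compounds are essentially non-volatile, so with mild heat and complete redissolution we should lose little. Finally, the standards and blanks tell us whether we measured the extract properly. They cannot reveal what stayed in the leaf, and even a spike added to the powder could recover well because it was never trapped inside cells.

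We should therefore expect a total below 9 mg/g, perhaps very roughly 4 to 8, and the rule would wrongly reject an unchanged consignment. Before deciding, we should repeat the assay using the certificate's 70% acetone procedure, which should give about 10 mg/g. Re-extracting the spent powder with that solvent should recover much of the missing amount.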